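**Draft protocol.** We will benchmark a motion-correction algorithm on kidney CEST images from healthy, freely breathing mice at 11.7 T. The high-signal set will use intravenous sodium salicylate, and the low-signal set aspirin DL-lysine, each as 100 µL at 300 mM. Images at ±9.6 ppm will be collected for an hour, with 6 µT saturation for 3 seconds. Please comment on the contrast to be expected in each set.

**Comments.** The labels appear to rank the agents by whether they need activation. That is a poor guide in a living animal when activation is rapid. The brief wait may then matter less than differences in where the compounds go, leaving the initially silent one free to produce more signal.

Aspirin is silent in a fresh phantom, but blood and liver esterases release salicylate from it within minutes. As drafted, your demanding test would be the easy one, and you could credit the algorithm with recovering faint signals that were actually strong.

Expect aspirin DL-lysine to rise faster and reach roughly 15% kidney contrast, with sodium salicylate near 5%. Delivery probably accounts for the gap. The threefold figure is too lightly supported to serve as a calibration, so revise as follows.

1. Provisionally assign aspirin DL-lysine to the high-signal set and sodium salicylate to the low-signal set.
2. Make the aspirin solution fresh in sterile water at about 98 mg/mL, and verify that roughly 240 mg/kg of aspirin is tolerated.
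3. Add a B0 map, unsaturated references and preinjection baselines.
4. Pilot both agents for the full hour, and fix the labels from the baseline-subtracted contrast at 30–40 minutes, when both should peak.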